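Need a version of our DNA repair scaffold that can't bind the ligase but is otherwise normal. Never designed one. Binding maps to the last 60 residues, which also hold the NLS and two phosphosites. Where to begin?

Aim for a few point substitutions, since deleting the tail would also remove the NLS and phosphosites.

1. Align orthologs and model the tail with the ligase in AlphaFold, looking for conserved residues buried at a confidently predicted interface.
2. Test whether phosphatase treatment weakens binding. If so, target contacts beside the phosphosites while preserving the kinase motifs.
3. Make four to six single or double alanine or charge reversal mutants, sparing the NLS at first. Without a convincing model, scan the tail in blocks of three alanines.
4. Screen by co-IP, then check expression, nuclear localization, phosphorylation, damage recruitment and binding to another partner.

If all still bind, the NLS itself may contribute. For a classical monopartite signal, K(K/R)X(K/R), try changing only the third residue, which import usually tolerates.

Take two independent mutants into knockout rescue at near endogenous levels, alongside wild type. Blot for the ligase too, because some ligases depend on their scaffold for stability.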